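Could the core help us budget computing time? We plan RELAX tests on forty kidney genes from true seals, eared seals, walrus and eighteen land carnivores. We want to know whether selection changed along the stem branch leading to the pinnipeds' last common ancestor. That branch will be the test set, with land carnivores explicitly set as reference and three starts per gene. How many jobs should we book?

With several families in an alignment, I first check whether unlike histories will be forced into one estimate, since one can mask another. When all pinniped branches share the selection parameter K, one family can drive significant intensification while another is relaxed. Such a design needs additional runs for each family, which would multiply your booking.

That conflict requires different lineages within the test set, however. Yours contains one branch, which precedes the family splits, and your question concerns only that branch. The descendants help to infer its changes but do not share its K.

Please book 120 jobs, covering forty genes at three starts each. Keep the best fit per gene, correct across the forty tests, and report the results for the stem branch as planned.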